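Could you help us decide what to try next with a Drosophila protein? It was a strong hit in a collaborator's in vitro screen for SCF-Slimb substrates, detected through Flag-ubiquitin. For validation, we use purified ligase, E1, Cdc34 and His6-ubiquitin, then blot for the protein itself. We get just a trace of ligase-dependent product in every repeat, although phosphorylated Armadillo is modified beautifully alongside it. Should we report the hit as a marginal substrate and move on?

Keep the candidate for now. The screen and validation used different ubiquitins, and His6-ubiquitin can make an efficient substrate look poor without affecting another substrate of that ligase. Armadillo cannot rule this out. Your ligase-dependent trace counts as modification, but its weakness is not yet interpretable.

1. Set up your candidate and Armadillo with each of three ubiquitins: untagged, His6 and Flag. Use 75 µM throughout, and pair each reaction with one lacking ligase. This comparison matters most, so resist optimizing anything else at the same time.
2. Use 0.2 µM substrate, 50 nM neddylated SCF-Slimb, 170 nM E1, 0.25 µM Cdc34 and 5 mM Mg-ATP. Incubate at 30°C and transfer portions into SDS sample buffer after 0, 2, 5, 15, 45 and 90 minutes.
3. Probe for the substrates and quantify the unmodified band, U, on unsaturated images. Plot 1 − U(t)/U(0) and subtract the initial slope without ligase from that with ligase. Different antibodies make ladder brightness unsuitable for comparison.
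4. See which protein benefits from untagged ubiquitin. If only your candidate does, the validation was biased, and good modification with Flag would point specifically to His6. If both benefit similarly, look for a poor stock or a general effect of the tag. If neither does, investigate folding, Slimb binding, priming phosphorylation and the E2.
5. Try UbcH5b in a separate series, since E2s can differ in speed and products. You may need 1 µM UbcH5b and 150 nM ligase.
6. Report efficiency relative to Armadillo from the untagged reactions, comparing within each E2.

Support for this tag effect is limited, and its size and frequency are unknown, so let your own comparison decide. Flag is not guaranteed to be harmless either. Even a full rescue would leave regulation in flies to be tested.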